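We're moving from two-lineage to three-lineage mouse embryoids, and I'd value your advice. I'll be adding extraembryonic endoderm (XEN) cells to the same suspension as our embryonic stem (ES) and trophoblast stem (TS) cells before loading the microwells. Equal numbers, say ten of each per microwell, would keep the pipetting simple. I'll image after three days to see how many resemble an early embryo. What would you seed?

Use about fourteen TS, five or six ES and just four or five XEN per microwell. When XEN is too plentiful, it can coat ES on every side, so TS can't make contact. Ten may be enough for that, but the tipping point isn't pinned down, and experience varies between labs. Try your lines at five and ten XEN, with everything else equal, and record whether ES touches TS as well as whether the coat closes. Stay low unless the higher dose repeatedly gives more properly formed embryoids without more exclusion.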